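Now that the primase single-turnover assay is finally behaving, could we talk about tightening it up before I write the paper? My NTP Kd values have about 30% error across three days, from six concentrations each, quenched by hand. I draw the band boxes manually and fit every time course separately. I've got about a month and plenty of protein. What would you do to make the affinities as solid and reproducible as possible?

I'd start by fitting globally, since it costs no bench time. Fit all of each day's time courses to one Kd and maximum rate, and inspect the profile confidence intervals. Wide intervals point to poor concentration coverage, while tight intervals that disagree between days point to stocks or handling.

Spend the first week on controls. Double the enzyme to confirm saturation, check NTP concentrations by absorbance, freeze single-use aliquots, and hold temperature and free magnesium constant. Confirm that adding quench before NTP gives no product. If your fastest half-life is below about ten seconds, use quench flow, or cool the whole series.

Over the next two weeks, run ten concentrations from 0.1 to 10 times Kd, with eight to ten time points spanning five half-lives. Repeat on four days in shuffled order, including a second protein prep if possible and one reference reaction throughout.

Replace the manual boxes with lane profiles and a fixed background rule, measuring all products as a fraction of total lane signal on unsaturated scans. Requantifying one old gel blind will show how much boxing contributes.

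Keep the last week for analysis, and report the geometric mean of the daily values with its confidence interval. Scatter of 10 to 15% is a reasonable target. With quench data alone, call them half-saturation constants, because even when binding equilibrates rapidly, a clean hyperbola can hide another NTP-dependent step. To claim affinities, check that they agree with a separate binding measurement, such as a fluorescence titration with chemistry blocked.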